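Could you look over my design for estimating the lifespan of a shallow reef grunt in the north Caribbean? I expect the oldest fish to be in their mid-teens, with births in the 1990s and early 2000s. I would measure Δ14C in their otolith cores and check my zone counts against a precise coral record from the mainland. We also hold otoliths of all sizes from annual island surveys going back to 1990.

Start with your survey collection. The region's red hind mostly read lower than Florida coral, probably owing to differences in seawater, and matching it costs about two years of age in the 1990s. Your mainland record could shorten the grunt's lifespan similarly, for all its precision.

Pick 8 to 10 age-0 otoliths and adult edges formed across the birth years, and date each at mid-formation. Take coral minus otolith Δ14C, then divide the average and its confidence limits by the coral's absolute slope. That gives the years you would lose. Look for a time trend too.

If the offset is stable and no larger than about a year, stay with the coral. Otherwise a local curve may serve better, so add known-age samples and fit Δ14C against date with 95% prediction intervals. Make sure the young grunts live in the water your curve describes.

Finally, date cores as capture year − count + fractional spawning time + half the core's duration. Compare summed squared residuals for age shifts from −3 to +3 years, and adopt your counted lifespan if zero clearly wins.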